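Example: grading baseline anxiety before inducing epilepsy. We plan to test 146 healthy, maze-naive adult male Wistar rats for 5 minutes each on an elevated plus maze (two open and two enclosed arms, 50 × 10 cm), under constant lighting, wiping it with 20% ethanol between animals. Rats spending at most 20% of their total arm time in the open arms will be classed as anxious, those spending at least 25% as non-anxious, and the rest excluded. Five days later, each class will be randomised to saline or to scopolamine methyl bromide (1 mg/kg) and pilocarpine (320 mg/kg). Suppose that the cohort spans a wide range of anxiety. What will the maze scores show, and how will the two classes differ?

The scores will spread from rats that barely leave the enclosed arms to rats that explore the open arms readily, with most animals still preferring enclosure. The anxious class will score 20% or less and the non-anxious class 25% or more, and the anxious rats should also make a smaller share of their entries into the open arms. The classes need not be equal in size.

Rats are drawn to explore a new place but avoid exposed ledges, and anxiety tips that balance towards shelter. Could the maze simply be sorting sluggish rats from active ones? That would require activity to dictate which kind of arm a rat stays in. The score is a proportion of arm time, so a rat making few crossings and one making many can score alike. Near-immobility could distort it, but healthy, undrugged adults exploring a new maze for five minutes seldom sit still throughout, and pilocarpine comes only later. The classes can therefore be read as differing in baseline anxiety-like behaviour, with the excluded band removing the most borderline animals.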